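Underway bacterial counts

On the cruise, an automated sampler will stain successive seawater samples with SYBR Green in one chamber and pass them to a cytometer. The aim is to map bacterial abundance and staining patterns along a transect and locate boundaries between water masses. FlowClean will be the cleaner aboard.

1. Prepare 1% FlowClean in ultrapure water. On the OC-300, neat or 10% cleaner slightly alters Kocuria rhizophila DAPI fingerprints despite double rinsing, with little cleaning benefit.
2. Before sailing, alternate portions of one seawater sample with blanks, washing with water, 1% or your usual wash. Marine communities may behave differently.
3. Calculate carryover from cell concentrations as (blank − background water blank)/preceding sample, since transferred cells blur boundaries.
4. If 1% preserves the water-only fingerprints and roughly matches the best cleaning, flush the entire path with it between samples and rinse twice with ultrapure water.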